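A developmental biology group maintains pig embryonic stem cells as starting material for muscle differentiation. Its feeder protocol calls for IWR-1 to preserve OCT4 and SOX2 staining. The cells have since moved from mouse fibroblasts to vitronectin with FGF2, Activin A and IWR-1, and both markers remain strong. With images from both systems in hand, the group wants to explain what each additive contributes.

Suppose markers disappear when WNT signaling exceeds a threshold T. As a rough model, write the signal as S = r(E + F + C). Here E comes from the stem cells, F from feeders and C from an added agonist. The factor r is 1 without IWR-1 and small with it.

Marker loss after withdrawal on feeders shows only that E + F > T. Healthy feeder-free cultures with inhibitor show only that rE < T. Neither reveals whether E itself exceeds T.

To find out, withdraw IWR-1 on vitronectin. To confirm sensitivity and rescue, supply C with and without it. This gives four arms: neither compound, 2.5 µM IWR-1, 3 µM CHIR99021, and both. Carry two lines for four to five passages, alongside withdrawal on feeders, then stain. If CHIR99021 alone is the only vitronectin arm to lose markers, E < T over that period.

Bovine cells can give this pattern while needing IWR-1 on feeders, although F is inferred rather than measured. Reports across laboratories conflict, and pigs may differ, so test your own lines.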